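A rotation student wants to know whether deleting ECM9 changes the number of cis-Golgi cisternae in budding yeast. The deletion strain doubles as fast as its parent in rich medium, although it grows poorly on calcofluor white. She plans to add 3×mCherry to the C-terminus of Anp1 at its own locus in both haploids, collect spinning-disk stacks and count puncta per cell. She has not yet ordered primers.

**Question 1. What could go wrong, given that the mutant grows well?**

She may never obtain the strain. Ecm9 helps prenylate the SNARE Ykt6, and the calcofluor sensitivity points to a compromised wall. Anp1 is a mannosyltransferase subunit that helps build that wall. A bulky tag probably weakens it slightly, which the parent tolerates but the mutant may not.

A viable strain could also mislead her. Golgi enzymes stay in place through retrograde transport, and most glycosyltransferases, including Anp1 and Mnn9, are reduced in the ecm9Δ Golgi. Dim cisternae could be scored as missing, however small the tag.

**Question 2. What should she do instead?**

She should list the mutant's defects and exclude markers in the affected pathway. That removes Anp1, Mnn9 and their GDP-mannose supplier, Vrg4. Her best starting point is the Golgi membrane protein Yol107w, which tolerates C-terminal 3×EGFP in both backgrounds.

She should transform both strains in parallel, tagging SEC7 with 3×mCherry as a positive control. If only the candidate fails, and only in the mutant, she should suspect a genetic interaction and switch markers. Rare survivors may carry suppressors or shortened tags.

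**Question 3. What must she check before drawing conclusions?**

She should confirm the compartment by colocalizing Yol107w with Anp1 in the parent, where Anp1 can be tagged. In both strains, she should compare it with the late Golgi marker Sec7 and measure total and punctate fluorescence before counting. Restoring ECM9 should reverse any difference.

The evidence for this advice covers one deletion in one background. Yol107w's cis specificity still needs checking, as would the brightness and tolerability of a red version. Lethality of tagged Anp1 is only inferred from failed construction, so to claim it she would need to tag a heterozygous diploid and dissect tetrads.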